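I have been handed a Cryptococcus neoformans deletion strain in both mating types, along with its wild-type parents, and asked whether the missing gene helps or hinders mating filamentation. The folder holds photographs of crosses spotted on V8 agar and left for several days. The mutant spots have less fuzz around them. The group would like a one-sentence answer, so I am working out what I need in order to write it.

If I write "promotes filamentation" today, I could have the sign backwards. A cross lacking a repressor can filament by about 8 hours and still finish with the thinner fringe, perhaps because its response also ends sooner. These photographs cannot tell me who started first.

What I need most is an early look at well-separated cells. I will mix partners equally, match counts across strains, and find a dilution at which cells lie apart but wild type still filaments. I will tilt each suspension along a slide thinly coated with V8 agar and keep the slides moist at 26°C under matched lighting. At 8–9, 18 and 44 hours, I will count filaments per microcolony in the interior, noting edges separately.

An earlier start with more interior filaments means the gene represses. A later start with fewer supports promotion. Each parent also gets its own slide, since derepressed cells may filament alone.

The reversal rests on one regulator, and other labs' results are mixed, so I should check it here with parallel spots, overexpression and early pheromone transcripts. For now, my sentence leaves the direction open.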